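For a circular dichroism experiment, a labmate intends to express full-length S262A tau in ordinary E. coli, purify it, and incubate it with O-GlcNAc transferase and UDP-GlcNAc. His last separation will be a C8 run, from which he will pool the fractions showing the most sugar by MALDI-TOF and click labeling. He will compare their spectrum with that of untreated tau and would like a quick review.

Sugar content varies across the C8 peak of unphosphorylated tau, which is why selecting fractions enriches the glycosylated protein. Trouble arises after phosphorylation by ERK2 or brain extract, when limited evidence shows no enrichment detectable by MALDI-TOF. That is the reason to enrich before any kinase treatment.

His tau comes from bacteria and never meets a kinase, so it reaches the column unphosphorylated. He can reglycosylate and rerun the poor fractions if he needs more material. He should go ahead with C8 as his final separation.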